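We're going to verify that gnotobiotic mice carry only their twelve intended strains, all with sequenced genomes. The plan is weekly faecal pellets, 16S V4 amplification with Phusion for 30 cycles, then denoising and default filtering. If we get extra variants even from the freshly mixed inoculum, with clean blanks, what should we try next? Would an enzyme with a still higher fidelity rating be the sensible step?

Best answer: You'd be pushing harder on the property you had already optimised. When false results persist after one source of error has been both minimised and corrected for, further gains there buy little. Another source may be untouched by them.

Phusion and a denoiser together leave very few wrong bases. Your twelve related genes can still recombine during PCR, as incomplete copies prime on each other's templates. Many of those chimeras pass a caller, and could persuade you that a clean isolator was contaminated.

A fidelity rating won't tell you which enzyme makes fewer. Expect Phusion and Q5 alike to give around 8% at 30 cycles, and AccuPrime nearer 1%, despite twice their base error rate. Treat those as provisional, since they reflect one laboratory's protocols.

Use your genomes to build all possible two-parent chimeras, and flag inoculum reads that fit one at least three bases better than any true sequence. Then compare Phusion, AccuPrime and KAPA HiFi on inoculum and pellets, at 30 cycles and below. Take the combination with the fewest measured chimeras that gives acceptable denoised errors and enough product.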